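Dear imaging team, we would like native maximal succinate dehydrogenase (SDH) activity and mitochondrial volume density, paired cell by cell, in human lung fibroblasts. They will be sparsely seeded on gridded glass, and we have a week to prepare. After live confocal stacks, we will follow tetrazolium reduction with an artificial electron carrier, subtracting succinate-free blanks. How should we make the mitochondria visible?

Nonspecific colour is the usual concern, but your blanks cover that. Our concern is that the structure you mark must afterwards perform as though untouched. Markers can alter living things without killing them. A fluorescent signalling sensor, for instance, can turn the large clumps that one bacterial strain forms in squid into small, diffuse groups, possibly through heavy reporter expression.

Your marker will share an organelle with SDH, so any inhibition would be recorded as low native capacity. In human airway smooth muscle, just 15 minutes in 200 nM MitoTracker Green lowers the rate, even with extensive washing and an artificial carrier. For fibroblasts that is a suspicion, but enough to guide the choice.

Please use matrix-targeted GFP, which doesn't detectably change activity in the muscle cells. Transduce for 24 hours at 37 °C and choose evenly labelled cells. Before the main run, check that 20–30 labelled, imaged fibroblasts match as many unlabelled ones in rate. Then keep to GFP for the whole project, since it yields higher volume densities than MitoTracker.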